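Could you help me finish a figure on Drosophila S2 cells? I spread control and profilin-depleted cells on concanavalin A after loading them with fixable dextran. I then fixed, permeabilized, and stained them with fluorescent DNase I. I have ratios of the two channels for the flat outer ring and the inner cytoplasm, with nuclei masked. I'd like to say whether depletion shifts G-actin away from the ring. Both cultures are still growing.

Plan another round that includes live extraction of both control and depleted cells. Your ratios contain probe bound to mitochondria and pointed ends, and depletion could alter those contributions.

First, prepare paired coverslips, aiming for a dozen cells apiece, and process one as usual. Immerse its unfixed partner for 3–5 minutes in 1% Triton X-100, 4% PEG 35,000, 100 mM PIPES (pH 6.9), 5 mM each of EGTA and MgCl2, and 10 µM each of taxol and phalloidin, adjusted to your medium's osmolarity. Rinse once before fixing.

Next, label both with 5 µg/mL DNase I and collect matching, background-subtracted images. For each zone and condition, the non-extractable share is the extracted mean over the fixed-first mean, using DNase I alone.

Put those shares beside your ring-to-interior ratios, and repeat with fresh cultures. A bigger interior share probably conceals some ring enrichment, as seems to happen in growth cones, although that may not carry over to S2 cells. A bigger ring share could mimic enrichment. If depletion changes the shares, your shift may not be entirely monomer.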